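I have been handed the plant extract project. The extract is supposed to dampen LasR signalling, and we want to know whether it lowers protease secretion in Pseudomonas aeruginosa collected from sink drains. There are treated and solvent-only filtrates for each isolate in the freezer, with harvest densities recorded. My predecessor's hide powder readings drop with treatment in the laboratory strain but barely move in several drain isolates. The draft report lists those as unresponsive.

I cannot sign off on "unresponsive" yet. Even a lasR mutation can leave hide digestion looking normal while casein and elastin digestion fall by roughly two thirds or more. An inhibitor's effect could be missed in the same way. The failure depends on strain background, so the laboratory strain cannot vouch for the others.

I will therefore retest on casein and elastin, after diluting the filtrates to equal harvest density. For casein, I will load 30 µL onto 6 mm disks on skim milk agar, leave them for 16 hours at 37°C, and subtract 6 mm from each clearing diameter. For elastin, I will shake filtrate with Elastin-Congo Red, spin it down and read the blank-corrected A495. Dilutions of untreated filtrate will turn both readings into relative activity.

An isolate counts as responding if both fall beyond replicate scatter, regardless of its hide value. I am extrapolating from limited evidence on mutants, so I will compare the substrates side by side. I will also add extract to untreated filtrate to check for direct interference.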